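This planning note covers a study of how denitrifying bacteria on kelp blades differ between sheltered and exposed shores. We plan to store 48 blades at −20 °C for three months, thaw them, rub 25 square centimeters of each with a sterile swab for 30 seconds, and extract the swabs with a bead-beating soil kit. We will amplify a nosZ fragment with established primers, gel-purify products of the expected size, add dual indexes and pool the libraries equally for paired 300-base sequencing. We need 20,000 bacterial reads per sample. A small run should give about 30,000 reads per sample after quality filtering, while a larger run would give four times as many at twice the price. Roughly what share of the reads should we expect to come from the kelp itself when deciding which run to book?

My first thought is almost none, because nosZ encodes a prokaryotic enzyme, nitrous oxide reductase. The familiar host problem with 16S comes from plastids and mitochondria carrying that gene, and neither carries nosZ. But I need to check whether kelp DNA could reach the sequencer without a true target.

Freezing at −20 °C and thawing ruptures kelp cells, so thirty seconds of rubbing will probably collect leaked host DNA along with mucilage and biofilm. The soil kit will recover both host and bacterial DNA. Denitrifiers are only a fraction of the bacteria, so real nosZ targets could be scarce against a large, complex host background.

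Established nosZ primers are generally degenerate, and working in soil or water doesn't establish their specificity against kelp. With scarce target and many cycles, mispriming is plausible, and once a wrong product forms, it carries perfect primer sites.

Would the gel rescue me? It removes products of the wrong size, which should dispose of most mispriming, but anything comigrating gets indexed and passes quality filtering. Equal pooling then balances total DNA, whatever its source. But how much would have to go wrong for that to change the booking? The small run leaves 30,000 − 20,000 = 10,000 spare reads per sample, so kelp would have to take more than a third of a library. That needs two accidental primer sites facing each other, spaced almost exactly like the real ones, and priming well enough to rival a true target. Nothing in the plan suggests such a coincidence. Freezing, swabbing and bead-beating may add plenty of host DNA, but they cannot give it a nosZ gene, and unamplified genomic DNA will mostly stay behind on the gel.

What if denitrifiers are very scarce on some blades, or kelp polysaccharides inhibit the reaction? I'd expect faint or missing bands on the gels we're already running, and four times the reads would repair neither problem.

So I expect essentially no kelp reads, perhaps a percent or less. That figure is a judgment, but I'm highly confident that the share will be far below a third. I'd book the small run and keep the sampling and extraction as planned.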